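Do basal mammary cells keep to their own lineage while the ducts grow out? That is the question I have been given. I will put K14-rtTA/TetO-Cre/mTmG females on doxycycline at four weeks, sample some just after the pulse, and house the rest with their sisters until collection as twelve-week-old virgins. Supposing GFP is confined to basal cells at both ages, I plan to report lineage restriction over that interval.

The standard approach is to mark a compartment, wait, and treat every labeled cell as a descendant of those first marked. Its weakness is that recombination can also happen without the inducer. With these very transgenes, mice that go through pregnancy carry small green luminal clones at lactation without any doxycycline, and those can be mistaken for evidence of bipotency. Interpreting such clones takes never-induced mothers of the same genotype, stage and parity.

My animals will remain virgins, though, and the outcome I am considering contains no luminal clones to explain. Unscheduled recombination adds green cells. It cannot remove GFP from the luminal daughters of a marked basal cell, so it could not manufacture a basal-only result. I have no reason to breed a lactating control group, and the ordinary procedure will do.

1. I'll confirm the genotypes and give all the females the same doxycycline pulse.

2. In the early group, I'll stain for a basal marker such as K5 and a luminal marker such as K8, check where GFP sits, and record the fraction of basal cells labeled.

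3. At twelve weeks I'll repeat the staining in several mice, sampling from the nipple region to the distal ducts so that I cover epithelium formed during the chase.

4. I'll score green cells by marker and position in confocal stacks, since a thin basal process lying against a luminal cell can be misleading in a projection.

5. I'll look for multicellular green patches in the new ducts to confirm that labeled cells took part in growth.

6. I'll tabulate the counts by mouse and state how many cells I examined, so readers can judge the depth of the search.

If GFP is basal at both ages, I will report that the labeled basal cells remained lineage restricted from puberty to twelve weeks in virgin glands.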